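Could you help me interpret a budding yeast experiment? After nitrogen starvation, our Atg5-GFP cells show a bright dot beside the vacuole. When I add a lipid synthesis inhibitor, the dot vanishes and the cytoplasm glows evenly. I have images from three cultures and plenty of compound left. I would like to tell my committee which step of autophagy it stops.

Dots arise when clustered molecules outshine their surroundings, so Atg5 scattered over tiny membranes can look soluble even while accumulating there. Images alone could place your block too early.

Fractionate identically treated cells without detergent. Blot Atg12–Atg5 in lysate, supernatant and membrane pellet. Normalize the pellet signal to a membrane marker, then divide treated by vehicle. Separately, measure Atg8–PE on a urea gel.

Pellet loss with steady totals supports failed recruitment or retention. Retained Atg5 with less Atg8–PE suggests a block after binding, at or before lipidation. If both persist, suspect assembly.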